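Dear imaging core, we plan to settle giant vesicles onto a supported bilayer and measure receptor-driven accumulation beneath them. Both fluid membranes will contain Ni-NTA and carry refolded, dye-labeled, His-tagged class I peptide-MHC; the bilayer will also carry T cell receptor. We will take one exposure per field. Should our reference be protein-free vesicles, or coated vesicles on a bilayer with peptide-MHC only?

Bleaching won't trouble single exposures. What catches my eye is that the same protein sits on both sides of the gap. Molecules packed and oriented on opposing surfaces can hold on to each other, probably through many weak contacts acting at once. If your ligand does so, a protein-free reference would miss it, and your receptor would get the credit.

Choose the second reference. Class I preparations of this kind can adhere and accumulate between Ni-NTA vesicles without any receptor, although many other tagged proteins don't. On a supported bilayer that is only a suspicion, which this sample will test.

Keep the peptide-MHC densities the same as in the experiment. After subtracting background, divide contact intensity by the sum of the free vesicle and free bilayer signals, using a lipid dye to check that overlap gives about 1 in this geometry. Run CD58 alone alongside, repeat with three preparations, and attribute to the receptor only what exceeds the peptide-MHC baseline.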